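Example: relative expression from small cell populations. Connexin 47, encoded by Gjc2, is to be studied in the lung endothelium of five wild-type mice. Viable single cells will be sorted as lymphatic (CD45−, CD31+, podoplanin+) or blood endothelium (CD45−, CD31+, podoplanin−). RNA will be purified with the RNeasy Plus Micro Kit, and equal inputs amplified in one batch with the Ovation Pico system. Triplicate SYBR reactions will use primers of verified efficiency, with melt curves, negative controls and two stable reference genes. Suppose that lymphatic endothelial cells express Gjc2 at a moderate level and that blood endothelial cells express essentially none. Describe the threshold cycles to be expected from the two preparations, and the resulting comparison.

I'll follow the Gjc2 message from the lung onward. Digestion loses some cells and RNA, but viable cells should retain a moderately expressed transcript. At the sorter, it could end up in the wrong tube. Lymphatic cells are rare, so few should enter the blood fraction, and even 1% carryover would leave a gap of roughly six to seven cycles. In the other direction, podoplanin-rich alveolar epithelial debris could stick to blood endothelium and pull it into the lymphatic gate. Yet diluting that fraction by half costs only one cycle. Erasing the contrast would require nearly equivalent mixtures, which is unlikely with these gates, and Prox1 or Flt4 enrichment would readily confirm identity.

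Next, the message binds the RNA column while most genomic DNA stays on the eliminator column. That matters because Gjc2's coding sequence lies in one exon, so residual DNA could produce the correct melt peak. Traces might give a late signal in either preparation, but should be far below a moderately expressed transcript, and a control without reverse transcriptase would reveal them.

Ovation then copies the RNA into amplified cDNA. Its yield varies between sequences, and a GC-rich target may be underrepresented, but the same target receives the same treatment in both preparations, so that bias largely cancels. Dropout mainly affects templates present in a few copies, which describes the blood fraction. Finally, SYBR reports any double-stranded product, so I would discount late signals with the wrong melt peak.

I expect reproducible lymphatic Gjc2 threshold cycles, roughly in the mid to high twenties depending on input, and blood endothelial values around 35 or later, erratic or undetermined. Reference genes should be similar in both. The comparison will correctly show strong lymphatic enrichment, plausibly a hundredfold or more. Where blood values fall beyond the quantification limit, I would report them as such and give the enrichment as a lower bound.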